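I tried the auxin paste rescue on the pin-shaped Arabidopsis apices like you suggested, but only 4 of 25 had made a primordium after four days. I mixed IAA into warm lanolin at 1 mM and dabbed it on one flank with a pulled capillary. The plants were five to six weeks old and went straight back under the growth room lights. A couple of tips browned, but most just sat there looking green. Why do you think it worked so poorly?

My best bet is that too little IAA reached responsive tissue, with plant age contributing. In order, I'd consider these causes:

1. The dose was marginal. Although 1 mM can work, IAA disperses poorly in lanolin and degrades with heat and light. Stir a fresh DMSO stock into lanolin at about 50°C, and compare 1 and 10 mM, keeping DMSO at or below 2%.
2. The meristems had arrested. Old pins can stay green after they stop growing, so choose smooth, domed tips soon after bolting.
3. The paste missed the responsive zone. Under a dissecting microscope, place a tiny dab just below the summit, and check it is still there the next day.
4. The tips were injured or dried out, which probably explains the browning. Use cooled paste, avoid touching them with glass, and cover them overnight in dim light.

Next time, try both doses on about ten young pins each, alongside solvent-only controls and some old pins at 10 mM. Reapply after two days and score at days four and seven. If old pins now respond, suspect delivery, whereas success only in young ones points to age.

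If neither responds, coat the whole tip, which should give a collar of tissue in pin1. Check the genotype too, since pin1 and NPA-induced pins respond well, but monopteros pins don't.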